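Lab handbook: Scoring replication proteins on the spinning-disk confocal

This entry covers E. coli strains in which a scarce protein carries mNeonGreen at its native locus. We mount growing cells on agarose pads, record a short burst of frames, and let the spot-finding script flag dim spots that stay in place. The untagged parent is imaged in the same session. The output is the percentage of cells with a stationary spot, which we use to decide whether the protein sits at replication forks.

1. Image unfused mNeonGreen expressed from the target's own promoter and translation signals. Free fluorophore can give stationary spots at fork-like positions in roughly 30% of cells, even when untagged cells give under 1%.
2. Count only a reproducible excess over that strain as binding, because the parent reveals only autofluorescence and noise.
3. Repeat with non-replicating cells, since fork-associated signal should fall.
4. Image tagged replisome subunits of known copy number to establish how few molecules you can detect.

Results differ between labs, so measure this background on our confocal before assuming its size.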